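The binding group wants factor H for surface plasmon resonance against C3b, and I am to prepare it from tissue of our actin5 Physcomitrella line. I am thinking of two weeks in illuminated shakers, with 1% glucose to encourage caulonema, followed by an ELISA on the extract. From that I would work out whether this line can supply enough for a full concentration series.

A rushed preparation could write off a good line as too weak for the job. Glucose at that level, over that period, is known to leave an actin5 moss line with under a tenth of the measurable product per gram it otherwise has. Growth shows no gain to compensate. Ours may differ, but I have no reason to stake the preparation on it.

Caulonema is also the wrong target, since what I need is factor H. Auxin promotes those filaments and glucose is said to, yet in that line the two push product in opposite directions. The auxin NAA gives around five times as much per gram after a week in flasks.

I will therefore split one inoculum between plain Knop ME and Knop ME with 10 µM NAA, both lit and both free of sugar. Starting before the end of week one, I will follow tissue mass and ELISA values, because a richer gram only helps if the flask holds more overall. I will purify from whichever condition and day gives the most total factor H.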